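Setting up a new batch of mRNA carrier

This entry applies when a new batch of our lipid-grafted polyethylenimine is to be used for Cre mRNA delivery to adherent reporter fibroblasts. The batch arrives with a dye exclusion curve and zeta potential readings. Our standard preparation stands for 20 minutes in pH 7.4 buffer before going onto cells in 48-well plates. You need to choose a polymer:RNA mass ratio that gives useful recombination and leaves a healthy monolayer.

Do not approve the lowest fully binding ratio without measuring its size. It can aggregate despite almost total encapsulation and a zeta potential over +40 mV, and can then kill more cells and express more strongly than a preparation with several times as much polymer.

1. Locate the start of the dye exclusion plateau and prepare two, four and eight times that ratio at a constant RNA dose. A threshold of 2.5 calls for 5, 10 and 20. The range is wide because doubling may not achieve dispersal.
2. Measure every diameter after the full 20 minutes, and in culture medium if possible. This is the most important step. Treat micron-sized material as potentially toxic even if its polydispersity index looks acceptable. Settling speed scales with diameter squared, so particles three times wider sink nine times faster at equal density.
3. Measure viability, and remake any aggregating ratio at pH 5.4 without altering the amounts. Acid increases amine protonation and can improve dispersal. If diameter falls and viability returns, aggregation is implicated because the polymer dose has stayed the same. Run buffer-only and polymer-only wells to reveal their separate effects.
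4. Image labeled RNA at about 4, 8 and 24 hours. Large spots and an early uptake peak support settling, whereas dispersed particles may accumulate throughout the day.
5. Choose by recombination among the dispersed preparations that cells tolerate. Much higher expression may add little functional benefit. Try more polymer before adopting acidic mixing, which can cost a substantial share of activity.

Repeat these checks for each batch and cell line, since the supporting evidence is narrow. Settling is an inference, and mixing pH may affect more than size. Free polymer may still be the main source of toxicity at high doses or when every preparation is dispersed. Reassess the formulation before using it in suspension cultures or animals.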